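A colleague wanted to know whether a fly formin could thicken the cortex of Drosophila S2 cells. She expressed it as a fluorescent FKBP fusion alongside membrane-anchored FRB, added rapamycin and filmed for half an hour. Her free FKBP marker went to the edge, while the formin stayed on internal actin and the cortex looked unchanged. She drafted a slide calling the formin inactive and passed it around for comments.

Movies like these can arise when actin holds a protein away from its anchor, leaving its activity at the membrane untested. She should free the formin with 500 nM latrunculin A while capturing it with 1 µM rapamycin. Once actin foci appear and the fusion reaches the edge, at around 15–20 minutes, she should wash out the latrunculin with warm rapamycin-containing medium and film regrowth immediately. Cells pulsed without rapamycin provide the comparison. These conditions come from DAAM1 alone, so she should adjust them for S2 cells by watching for those two signs.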